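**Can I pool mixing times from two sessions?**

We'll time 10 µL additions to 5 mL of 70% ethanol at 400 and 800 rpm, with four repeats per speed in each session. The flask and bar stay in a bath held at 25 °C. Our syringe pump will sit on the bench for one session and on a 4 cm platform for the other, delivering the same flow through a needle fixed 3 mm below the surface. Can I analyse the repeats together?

**Best answer**

Most people would ask about room temperature changing the viscosity, but your bath rules that out.

Raising the source of a feed sounds more troublesome. At these speeds, letting a drop fall a few centimetres can cut mixing time five- to eightfold, at least matching a doubling of rpm, probably because it dives into the circulating liquid. Sessions with different falls would be different conditions.

For that to happen, the liquid has to gather speed through the air. Yours leaves a submerged needle, at a fixed position and at a rate set by the plunger. Lifting the pump creates no fall and leaves the entry speed as it was. Analyse the sessions together in the ordinary way, with eight repeats per speed, and report the means and standard deviations.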